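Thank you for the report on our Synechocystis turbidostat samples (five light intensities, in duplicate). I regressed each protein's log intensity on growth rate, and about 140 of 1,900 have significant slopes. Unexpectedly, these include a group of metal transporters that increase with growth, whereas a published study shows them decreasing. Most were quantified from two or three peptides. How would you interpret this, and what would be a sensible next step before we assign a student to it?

I would treat this as a plausible but unconfirmed lead. Slopes from any single experiment can be unreliable, even in sign. Metal transporters also respond strongly to metal availability, and brighter light changes metal demand and oxidative stress along with growth, so both studies could be right. Shared regulation also means the group may represent a single response.

First, check that the slopes survive false discovery correction, since an uncorrected 0.05 threshold could give about 95 hits by chance. Confirm that the peptides are unique, agree without imputation and do not track injection order, then refit without each light level. Compare the published medium and lighting, and see whether IsiA and IsiB rise, suggesting iron limitation. If comparable light series are available, fit each separately, check sign agreement and average the slopes with yours, weighted by 1/SE².

If the lead holds, or the disagreement may reflect conditions, grow triplicates at low and high light, with and without extra metal. If supplementation removes the trend, supply explains it. Persistence would justify a student project.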